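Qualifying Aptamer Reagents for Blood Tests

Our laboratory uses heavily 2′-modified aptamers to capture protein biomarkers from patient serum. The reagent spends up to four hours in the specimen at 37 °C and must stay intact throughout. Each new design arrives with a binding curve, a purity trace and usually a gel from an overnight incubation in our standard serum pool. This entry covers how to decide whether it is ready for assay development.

Test every design in several individual sera with a clinically validated aptamer beside it. Half-lives can differ by more than a factor of ten between human sera, so a reagent that survives our pool may fail in a patient's specimen.

1. **Obtain at least three independent sera.** Keep them separate and avoid heat inactivation, because mixing conceals variation and heating can reduce nuclease activity. For animal assays, add that species' serum, since results may not transfer.

2. **Use the pegaptanib oligonucleotide as the reference.** Match PEG status and, where feasible, end protection, because both affect decay. Plain RNA breaks down too quickly to distinguish sera.

3. **Rank the sera using the reference.** Store aliquots of the most active so that future designs face the same challenge.

4. **Incubate both molecules in parallel at 37 °C in each serum.** Keep concentrations and serum fractions identical so that differences reflect the molecules.

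5. **Sample early.** Start with 5, 15 and 30 minutes, then 1, 2, 4, 8 and 24 hours, and adjust to bracket each half-life. Quench the zero sample before adding aptamer, because losses can occur within minutes.

6. **Quantify full-length material by denaturing PAGE.** This excludes fragments. Fit exp(−kt) and record 0.693/k, or a lower bound when more than half survives.

7. **Divide the design's half-life by the reference's within each serum.** List the ratios separately, because averaging hides the worst case. If both stay intact, ranking requires a more active serum.

8. **Advance designs that at least match the reference in active serum and last through our incubation.** Redesign those that repeatedly do worse. Repeat marginal results and test the survivors' binding, since length does not prove function.

This rule is borrowed from drug development and has not been validated. A few sera cannot show how common highly active specimens are, so keep checking reagent survival as patient samples arrive. For any other specimen type, test that fluid directly.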